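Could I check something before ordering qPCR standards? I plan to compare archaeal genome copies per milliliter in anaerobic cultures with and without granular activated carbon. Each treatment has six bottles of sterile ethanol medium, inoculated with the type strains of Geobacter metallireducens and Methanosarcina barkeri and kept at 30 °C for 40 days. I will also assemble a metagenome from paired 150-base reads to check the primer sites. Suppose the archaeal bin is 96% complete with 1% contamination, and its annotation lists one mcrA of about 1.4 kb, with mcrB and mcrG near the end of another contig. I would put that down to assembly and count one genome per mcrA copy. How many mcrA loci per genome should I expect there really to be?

We should first ask whether the split could be hiding a second copy, since short reads can collapse repeats and break contigs around them. A 96% complete bin wouldn't exclude that, because completeness is scored from marker genes.

But we know which organism went into the bottles. Some methanogens carry a second isoenzyme whose mrtA gene can amplify with mcrA primers, but Methanosarcina barkeri has a single mcrBDCGA operon and lacks that isoenzyme. Geobacter has no mcrA, and with sterile medium and two type strains, we have little reason to suspect another methanogen.

Could the separate mcrA be a stray paralog? We would expect a full subunit of about 570 amino acids, so 570 × 3 = 1,710 bases. Our 1.4 kb gene looks truncated, and its normal upstream neighbor, mcrG, sits near a contig end. That fits one operon broken near the start of mcrA. We would need our primer sites to fall in recovered sequence, which the planned check will show.

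Methanosarcina can also carry several chromosomes per cell, and carbon might change that number by altering growth. However, we are counting genomes, so each extra chromosome still brings one mcrA.

Where carbon could mislead us is recovery. Cells can attach to the granules and released DNA can adsorb to them, so clean standards could behave perfectly while those bottles read low.

We should expect one mcrA locus per genome, with high confidence, and order the standards on that basis. To protect the treatment comparison, let's extract granules and liquid together, and compare recovery of a spike added before extraction in both treatments.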